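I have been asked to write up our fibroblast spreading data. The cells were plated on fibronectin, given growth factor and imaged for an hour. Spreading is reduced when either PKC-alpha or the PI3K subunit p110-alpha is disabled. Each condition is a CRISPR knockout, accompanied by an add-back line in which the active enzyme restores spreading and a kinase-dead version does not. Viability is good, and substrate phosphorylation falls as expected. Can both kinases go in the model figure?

Seeing PKC and PI3K together in a shape assay makes me check how each was disabled. Had the evidence come from Go6983 and LY294002, I would hesitate. Both reportedly affect L-type calcium channels, so two apparent kinase requirements could be one channel effect. Repeats, healthy cells and clean phosphorylation blots would look the same either way. I would want unrelated inhibitors, pathway activators and direct channel blockers before naming either enzyme.

These cells received no inhibitor, though. Each gene was knocked out, so there is no pair of compounds to share a hidden target. The add-backs tie each defect to the intended gene, and the failure of the kinase-dead versions ties it to catalytic activity. A nifedipine series would settle nothing about these assignments.

I will do the ordinary analysis, summarising cell area within each independent experiment and comparing each knockout with its parental and add-back lines. Both kinases go in the figure as required for full spreading under these conditions. I will leave out any arrow between them, since these data do not establish their order.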